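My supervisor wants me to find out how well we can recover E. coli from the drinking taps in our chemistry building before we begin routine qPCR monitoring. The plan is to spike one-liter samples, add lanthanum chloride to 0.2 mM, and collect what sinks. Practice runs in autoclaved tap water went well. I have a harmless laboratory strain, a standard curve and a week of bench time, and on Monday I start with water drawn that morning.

The natural first move is to repeat the practice recipe and adjust the pH if recovery drops. But lanthanum alone may give no enrichment in non-autoclaved tap water, and shifting pH between 7 and 9 does not rescue it. Bicarbonate helps greatly, probably by supplying alkalinity.

I will therefore dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) before adding 2 mL of 100 mM lanthanum chloride. After 20 minutes of mixing and 60 of settling, I will draw off 900 mL, save some, and homogenize what remains.

The recipe has had little testing across supplies, so I will compare replicates at 0, 10 and 20 mM in our fresh water, spiked at 10⁶-10⁷ CFU per liter. For each phase, I will multiply DNA concentration by volume. Efficiency is the floc total divided by the sum of both totals. Near 10% means no enrichment, while above 60% is my goal. A negative phase leaves it undetermined.

I will also measure overall recovery against a directly extracted spike and check lower cell numbers. Whatever factor I obtain will apply only to E. coli.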